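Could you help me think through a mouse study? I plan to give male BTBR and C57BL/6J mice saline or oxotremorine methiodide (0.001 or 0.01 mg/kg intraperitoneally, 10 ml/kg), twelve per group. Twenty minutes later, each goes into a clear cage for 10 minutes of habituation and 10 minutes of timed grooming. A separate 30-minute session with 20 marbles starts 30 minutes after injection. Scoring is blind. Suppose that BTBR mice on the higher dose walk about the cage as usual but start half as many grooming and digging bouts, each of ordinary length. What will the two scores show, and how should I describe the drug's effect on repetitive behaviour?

BTBR mice on 0.01 mg/kg should spend about half as long grooming as saline-treated BTBR mice, and they should bury fewer marbles. You can describe this as reduced initiation of repetitive behaviour at a dose that leaves walking intact.

Grooming time is the number of bouts multiplied by their mean length, so halving the starts halves the total. Marble burying follows digging less exactly, because a marble counts only once it is sufficiently covered, so that score need not fall by half.

With a muscarinic agonist, it is natural to wonder whether the mice are simply too sluggish to groom or dig. However, sluggishness strong enough to halve both behaviours should also reduce walking, and would probably cut bouts short. Your mice move about as usual and complete ordinary bouts, so general motor suppression is a poor explanation.

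Report bout number, bout length and locomotion alongside the two scores. Together they show that the mice start these behaviours less often while remaining able to perform them.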